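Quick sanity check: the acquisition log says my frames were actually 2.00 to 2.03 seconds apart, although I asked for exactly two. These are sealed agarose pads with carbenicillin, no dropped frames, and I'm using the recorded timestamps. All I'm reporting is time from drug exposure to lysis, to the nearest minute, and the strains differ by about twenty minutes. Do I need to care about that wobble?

No, you can ignore it. An extra 0.03 seconds per frame is ordinary acquisition overhead, and because you use the recorded timestamps, it doesn't accumulate as an error. Each lysis event is still located to within about two seconds, far finer than your rounding to the nearest minute or the twenty-minute difference between strains.

Just make sure time zero is when the cells met the carbenicillin, adding any mounting delay before the first frame. For the methods, it's enough to say that images were acquired approximately every two seconds and lysis times were calculated from recorded timestamps.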